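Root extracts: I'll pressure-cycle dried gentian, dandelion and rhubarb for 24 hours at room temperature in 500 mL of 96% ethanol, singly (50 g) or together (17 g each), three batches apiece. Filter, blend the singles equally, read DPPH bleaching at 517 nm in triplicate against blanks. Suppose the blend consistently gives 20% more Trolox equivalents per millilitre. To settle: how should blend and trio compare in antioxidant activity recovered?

I first want to know whether the two preparations represent the same amount of root. Each single uses 100 mg per millilitre, so the equal blend represents about 33.3 mg of each root per millilitre, against 34 mg in the trio. That 2% difference slightly favours the trio. The roots might retain roughly 50 to 100 mL of ethanol, but the trio should retain about the average of the singles, so concentration is a fair guide to recovery.

Could something saturate? Rhubarb probably supplies most of the activity, and alone it has about 10 mL of solvent per gram, against 29 mL in the trio. A solubility limit on its compounds would therefore penalise the blend. The DPPH could also run out: a typical 100 µM solution is exhausted by roughly 50 µM Trolox, while these extracts could well contain millimolar equivalents. I would need to dilute into the linear range, but exhaustion would flatten a difference, so it cannot explain a consistent 20% gap.

I also wonder whether another assay would rank them differently. DPPH measures electron or hydrogen donation to one artificial radical, and some phenolics react in seconds while others take hours. Here, though, both samples contain the same roots in the same solvent and are probably dominated by the same rhubarb phenolics. A reversal would require joint extraction to recover substantially more of something DPPH misses while recovering less of what it detects. I see no particular reason for that, although the size of the gap could change.

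I would therefore take the result as it stands: extracting separately and blending recovers about 20% more DPPH-scavenging activity than extracting together, or about 22% more per gram of root at equal filtrate volumes. Adsorption of rhubarb phenolics onto the other roots' solids could explain the trio's shortfall, though these readings do not establish the cause.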